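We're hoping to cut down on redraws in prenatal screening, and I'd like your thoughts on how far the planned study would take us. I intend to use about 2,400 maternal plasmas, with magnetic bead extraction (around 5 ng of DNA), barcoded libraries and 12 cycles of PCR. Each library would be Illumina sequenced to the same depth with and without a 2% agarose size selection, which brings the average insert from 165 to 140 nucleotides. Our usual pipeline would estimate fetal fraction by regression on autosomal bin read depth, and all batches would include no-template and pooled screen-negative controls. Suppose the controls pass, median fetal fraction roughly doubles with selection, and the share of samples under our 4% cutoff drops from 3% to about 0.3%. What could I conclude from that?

Let's follow a placental fragment. It reaches the plasma already cut, typically to around 143 bases, while its maternal neighbours cluster near 166. It binds the beads, gains adapters and is copied, all without changing its insert length. On the gel it runs slightly ahead, so it is more likely to be collected. Moving the average from 165 to 140 is therefore just the sort of change that should enrich fetal DNA substantially.

Now our fragment is counted in a bin, and the regression never sees its origin. Short maternal fragments survive too, and their genomic distribution could look somewhat fetal to a model trained on unselected libraries. Could that create the whole doubling? We would need the gel to deliver almost no enrichment despite selecting on a well-established fetal property, which is unlikely. Some calibration error is more plausible, and passing controls wouldn't exclude it. We can size it without further sequencing, using chromosome Y in the roughly 1,200 male pregnancies.

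Might too few distinct fragments finish the journey? Five nanograms holds roughly 30 billion, so even heavy losses in preparation and selection should leave more than the tens of millions we read.

We could reasonably conclude that selection enriches fetal DNA about twofold and cuts samples below the cutoff by about 90%, from roughly 72 to 7. That means about 65 fewer low-fraction redraws per 2,400, with the chromosome Y comparison confirming the scale. Redraws for other reasons would remain. Before reporting clinically on the rescued samples, we would want selected-library reference data and known aneuploid samples, since this study measures fetal fraction and doesn't itself establish sensitivity or specificity.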